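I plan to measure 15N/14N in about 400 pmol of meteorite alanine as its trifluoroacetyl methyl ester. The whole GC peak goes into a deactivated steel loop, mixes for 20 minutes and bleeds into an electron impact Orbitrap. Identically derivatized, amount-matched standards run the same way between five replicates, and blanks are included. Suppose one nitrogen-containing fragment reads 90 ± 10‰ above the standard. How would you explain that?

Could the instrument have done this? GC can separate isotopologues across a peak, but you collect the whole peak and mix it, which removes that effect. Trapping, ionization and detection can also fractionate, but your amount-matched, identically derivatized standards take the same route, so those biases largely cancel. I'd expect any remainder to be roughly a few per mil, nowhere near 90. Alanine has only one nitrogen and the derivatizing groups add none, so the fragment reports it directly. Assuming clean blanks, the alanine really is enriched in 15N by about 90‰ relative to your standard. Against an ordinary terrestrial standard, that points to an extraterrestrial origin, plausibly from 15N-rich precursor ammonia.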